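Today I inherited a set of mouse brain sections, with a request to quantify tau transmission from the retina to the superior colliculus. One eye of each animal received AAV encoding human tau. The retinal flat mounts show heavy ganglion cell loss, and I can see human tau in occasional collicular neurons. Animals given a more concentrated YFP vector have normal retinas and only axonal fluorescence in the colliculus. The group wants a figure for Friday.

Before I count, I notice that my groups differ in whether the optic projection survived. If particles were sitting in those terminals when they broke down, collicular cells could have picked up vector and made their own tau. I have to rank that among the likeliest explanations. The concentrated YFP feels reassuring, but it gives me no reason to prefer protein transfer, since YFP might appear downstream too once the axons die.

What I need most is YFP injected together with the damaging tau dose. I will request that alongside YFP alone, with identical total particles, capsid, promoter and harvest day, plus tau alone at damaging and tolerated doses. Survival will be 100 times the ganglion cell count in the injected eye divided by that in the fellow eye.

Yellow collicular neurons confined to the combined group would mean nonspecific spread. That would implicate vector only indirectly, because YFP protein could leak, so I will also probe those neurons for transgene RNA.

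Friday's legend will say that collicular neurons contained tau after degeneration, and that we cannot yet tell whether protein or vector moved.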